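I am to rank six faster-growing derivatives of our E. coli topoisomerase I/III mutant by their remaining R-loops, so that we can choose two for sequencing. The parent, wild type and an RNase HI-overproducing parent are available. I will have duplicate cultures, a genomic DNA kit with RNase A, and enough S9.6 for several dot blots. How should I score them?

I would be ranking on a signal that more than one material can produce. Such signals run high, and if the surplus varies between samples, no common blank repairs the order. Silicone samplers have this trouble: they absorb pollutant-laden fat, in amounts that differ by organ, so each sheet needs its own correction.

My equivalent of the fat is double-stranded RNA, which binds S9.6 and can persist through RNase A. It is most prominent in the parent and falls when RNase HI is overproduced, so that control cannot vouch for my spots. I don't know how much each derivative carries, and I might choose one that has merely lost RNA.

Every sample therefore gets its own pair of 300 ng digests: about 2 units of RNase III alone, and the same plus RNase H, for three hours at 37°C. I will extract, precipitate and spot them together. Once the double digests are nearly blank, I will rank by the difference within each pair.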